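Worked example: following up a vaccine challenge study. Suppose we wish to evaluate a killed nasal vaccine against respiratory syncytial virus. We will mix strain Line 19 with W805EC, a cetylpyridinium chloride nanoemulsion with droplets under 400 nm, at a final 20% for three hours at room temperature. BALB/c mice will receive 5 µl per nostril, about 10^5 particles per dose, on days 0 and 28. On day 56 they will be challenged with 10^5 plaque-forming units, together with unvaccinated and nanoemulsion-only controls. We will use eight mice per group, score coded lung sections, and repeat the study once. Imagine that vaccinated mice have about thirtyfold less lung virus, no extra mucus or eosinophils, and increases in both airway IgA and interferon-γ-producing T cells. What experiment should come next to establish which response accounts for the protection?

Both responses rose together, so you need to remove each and see whether protection goes with it. The usual tools are antibody transfer and T-cell depletion, and it is worth checking how well they suit a nasal vaccine.

Serum transfer works for circulating IgG, which reaches the lung from blood. Your IgA is probably made locally and exported across the epithelium, so serum would reproduce it poorly. Failed transfer therefore couldn't exclude IgA. Mice lacking IgA give a more direct test, although compensating IgG or IgM can mask its contribution.

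Depleting antibodies likewise work best on circulating cells, and can spare tissue-resident memory cells. A clean spleen could hide enough airway T cells to protect. This is a realistic concern after nasal dosing, but you can manage it by checking depletion in lung and nasal tissue. Deplete only after immunity has developed, since removing CD4 cells during vaccination would also impair antibody production.

I would next run a loss-of-function challenge study, vaccinating IgA-deficient BALB/c mice and wild-type littermates on your existing schedule. In the week before challenge, give each genotype either isotype control or anti-CD4 plus anti-CD8, with matching nanoemulsion-only groups. Confirm that depletion leaves antibody levels intact and that the knockouts mount comparable T-cell responses. Measure lung virus around day four by plaque assay and RT-qPCR, since antibody in homogenates can neutralise virus after sampling.

Compare each vaccinated group with its own control. If the roughly 1.5-log benefit disappears without IgA, IgA is required. If it disappears with depletion, follow up with separate CD4 depletion, CD8 depletion and interferon-γ blockade. Loss only when both are removed indicates redundancy, while protection surviving both points towards IgG, which serum transfer can then test.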